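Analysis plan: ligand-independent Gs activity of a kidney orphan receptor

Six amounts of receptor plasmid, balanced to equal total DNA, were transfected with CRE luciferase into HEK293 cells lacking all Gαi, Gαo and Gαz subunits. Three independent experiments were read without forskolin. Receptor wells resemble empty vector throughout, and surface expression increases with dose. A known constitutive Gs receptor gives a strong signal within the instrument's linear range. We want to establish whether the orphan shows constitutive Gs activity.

A flat CRE titration arises when a receptor has no detectable effect on cyclase, or when its Gs stimulation is offset by its own Gi inhibition. The second explanation requires inhibitory G proteins, and where they are present it calls for several forskolin levels and removal of each pathway in turn. These cells lack Gi, Go and Gz, so that opposition is absent. Pertussis toxin would have nothing relevant to uncouple, and reading without forskolin already favors detection of Gs. The ordinary comparison with vector will answer our question.

1. We will subtract the cell-free background from every reading and average the technical replicates. Wells will be excluded only for recorded handling failures.

2. For each plasmid amount, we will divide receptor luminescence by empty-vector luminescence from the same plate. A ratio of one means no change.

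3. We will confirm that the positive control responded and that the orphan reached the surface in each experiment, since a failed transfection would also produce a flat line.

4. Treating each independent experiment as one replicate, we will calculate the mean log ratio and its 95% confidence interval at every dose. We will convert these back to fold responses and plot them against DNA amount, alongside surface expression.

5. We will fit a slope of log ratio against dose within each experiment and summarize the three slopes. A consistent increase above vector would support Gs activity, which we would confirm with a Gs dissociation BRET sensor.

6. If the ratios remain near one with no trend, we will report no detectable constitutive Gs activity over the expression range tested. The upper confidence limits will show how large an effect could have been missed.

This conclusion will apply to Gs in this cell system. It will make no claim about Gi, Gq, G12/13, responses to a ligand or signaling in the kidney itself.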